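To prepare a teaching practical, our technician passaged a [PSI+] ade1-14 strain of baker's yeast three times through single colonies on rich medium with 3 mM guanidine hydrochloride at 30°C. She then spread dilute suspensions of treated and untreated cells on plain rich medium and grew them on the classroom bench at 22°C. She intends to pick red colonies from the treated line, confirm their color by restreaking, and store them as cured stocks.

Her plan is sound. Guanidine at 3 mM can suppress colony formation when yeast, especially diluted cells, must grow on it at around 22°C, and the dose then needs testing under those conditions. Here, every drug passage took place at 30°C, where that concentration is nearly harmless. The plates on the cool bench contained no guanidine, so there is no reason to adjust the dose. She should let the color develop, compare it with the untreated control, restreak the red colonies, and freeze those that stay red.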